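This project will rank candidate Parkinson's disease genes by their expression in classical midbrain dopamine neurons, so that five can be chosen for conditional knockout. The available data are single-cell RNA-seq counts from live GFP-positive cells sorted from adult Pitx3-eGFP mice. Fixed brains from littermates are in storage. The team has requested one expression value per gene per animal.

Cell identity will be settled before ranking. Pitx3-eGFP also marks Slc6a3-low neurons, around half of which are not dopaminergic, and isolation may raise their share from roughly one in ten to a majority. Averaging every cell would therefore demote dopamine genes and promote the wrong candidates.

We will sum counts per animal only from clusters co-expressing Th, Slc18a2 and Slc6a3, reporting Slc6a3-low clusters separately, including Th-positive ones. Because the distortion is poorly quantified, we will count GFP, TH and Slc6a3 overlap in littermate sections spanning the midbrain and midline, compare sorted fractions against them, and take any abundance weights from tissue.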